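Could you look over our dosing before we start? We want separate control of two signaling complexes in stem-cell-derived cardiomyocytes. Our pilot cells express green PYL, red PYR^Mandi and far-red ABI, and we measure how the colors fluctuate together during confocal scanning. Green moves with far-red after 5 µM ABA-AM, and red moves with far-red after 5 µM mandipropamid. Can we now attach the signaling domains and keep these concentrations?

First, analyze red against far-red in your ABA-AM recordings. Although described as ABA-insensitive, PYR^Mandi can bind ABI weakly at that dose, and competing PYL will not prevent it. You could therefore trigger both pathways.

Next, check green against far-red under mandipropamid, where I expect nothing detectable.

Finally, step ABA-AM down while measuring both pairs. Near 200 nM, the unwanted interaction should drop below roughly 10%. Keep a concentration that also preserves enough PYL binding. These numbers have only been lightly tested in another cell type, so verify them in cardiomyocytes.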